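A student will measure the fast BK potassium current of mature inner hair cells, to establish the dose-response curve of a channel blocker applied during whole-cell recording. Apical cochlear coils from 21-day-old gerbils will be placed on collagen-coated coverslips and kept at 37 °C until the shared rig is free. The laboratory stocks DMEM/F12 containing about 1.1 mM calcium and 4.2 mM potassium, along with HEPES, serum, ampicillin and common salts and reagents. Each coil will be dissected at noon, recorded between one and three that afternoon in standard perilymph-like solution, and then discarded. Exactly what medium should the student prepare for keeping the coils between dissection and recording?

The medium has to preserve these cells for one to three hours, and it should be judged against that interval. Mature inner hair cells are difficult to maintain in culture, and over days one would worry about loss of channel expression or of the BK clusters at the cell neck. An afternoon leaves little time for such remodelling. The quality of the dissection will matter much more than trophic support.

The ionic composition raises no real objection. Calcium at 1.1 mM is close to the roughly 1.3 mM of perilymph and is ample to preserve tip links and cell junctions. Potassium at 4.2 mM is likewise in the perilymph range and will not impose a depolarising load. BK gating does depend on calcium and voltage, but during the measurement these are set by the pipette, the bath and the clamp. Topping up either ion beforehand would buy nothing. Even a modest decline in current amplitude would largely cancel, because block is expressed relative to each cell's own control current.

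I also considered whether anything carried over could shift the dose-response curve. Serum albumin can bind hydrophobic blockers, and although perfusion would remove most of it, there is no reason to add serum for so short a stay. Ampicillin lacks the ototoxicity of aminoglycosides, but contamination will not develop in tissue discarded by three o'clock. The small amount of glutamate in the medium concerns the afferent terminals rather than the hair cell current. That leaves pH, which the medium's bicarbonate holds under carbon dioxide and HEPES steadies during the walk to the rig.

The student should prepare the stock DMEM/F12 with 10 mM HEPES, equilibrated to about pH 7.4 at 37 °C in a humidified 5% carbon dioxide incubator, and keep the coils there. It needs no serum, ampicillin, or extra calcium or potassium. I am confident this is adequate for a three-hour hold.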